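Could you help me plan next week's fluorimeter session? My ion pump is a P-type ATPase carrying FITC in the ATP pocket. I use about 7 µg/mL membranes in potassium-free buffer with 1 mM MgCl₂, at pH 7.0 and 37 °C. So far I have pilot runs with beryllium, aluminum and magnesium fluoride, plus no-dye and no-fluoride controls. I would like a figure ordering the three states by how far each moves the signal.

Change the lineup first: replace aluminum fluoride with real E2P. The aluminum complex can suppress FITC emission for reasons apparently unrelated to protein shape, so it could top your ranking through an artifact. Each of your controls omits one of the two things needed to produce that effect.

1. Keep your buffer, and record baselines at 495 nm excitation and 515 nm emission.
2. Make E2P using 5 mM MgCl₂ plus 5 mM phosphate.
3. In fresh cuvettes, run 1 mM BeSO₄ plus 4 mM NaF, and 5 mM MgCl₂ plus 10 mM NaF. Allow seven half-times or more, roughly ten minutes for magnesium.
4. Plot 100 × (plateau − baseline)/baseline after dilution and drift corrections, judging both analogs against E2P.
5. Characterize the aluminum state through structure or radiolabeled antagonist binding.

Expect rises of several percent for phosphate and beryllium, and a similar fall for magnesium. These expectations and the quenching warning come from the gastric pump alone. Test your own mixtures on free dye and denatured labeled membranes, watching pH. Any response means interference.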